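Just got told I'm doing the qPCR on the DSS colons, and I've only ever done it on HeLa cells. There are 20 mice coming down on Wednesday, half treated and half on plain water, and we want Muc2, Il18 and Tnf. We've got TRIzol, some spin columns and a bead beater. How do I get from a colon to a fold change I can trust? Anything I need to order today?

Order 8 M RNase-free lithium chloride today. DSS carries through RNA preps, often even columns, and inhibits both reverse transcription and PCR, so treated samples can look falsely low. Also check you have DNase, beads, RT and qPCR mixes, and intron-spanning mouse primers, including candidate references such as Tbp and Rplp0.

On Wednesday, measure each colon, flush with cold PBS and snap-freeze the same distal segment, about 20 to 30 mg, with a spare. Bead-beat in 1 ml TRIzol and extract, mixing groups within batches.

DNase-treat, then add LiCl to 2.5 M, chill at −20 °C for at least 30 minutes, spin cold at full speed for 20 minutes and wash with 70% ethanol. Repeat the precipitation, and treat controls identically. Poly(A) purification is a good alternative if inhibition persists.

Reverse-transcribe 500 ng to 1 µg, and run diluted cDNA in duplicate with no-RT and water controls. First test a few treated samples for inhibition: a tenfold dilution of the input RNA should add about 3.3 cycles, and reference Cts should resemble controls.

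Normalize to two stable references, do statistics on ΔCt per mouse, and report fold change as 2^(−ΔΔCt). Tnf should rise. Keep adjacent tissue for histology, since lower Muc2 or Il18 can simply reflect lost epithelium.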